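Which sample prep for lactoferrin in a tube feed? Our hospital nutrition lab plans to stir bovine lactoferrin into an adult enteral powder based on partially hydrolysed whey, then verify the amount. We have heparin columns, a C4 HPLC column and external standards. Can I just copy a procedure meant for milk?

Most people would extract once in pH 8 phosphate, but that misses about half the added lactoferrin in some partially hydrolysed formulas. Labs' findings vary, and yours is another product, so measure its recovery. Compare triplicates with and without a realistic spike, using two warm extractions in 200 mM phosphate, pH 8. Getting 90–110% back means you're set. Below 90%, try pH 6 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, which largely restores recovery in formula, and adopt it when your spikes reach that range.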